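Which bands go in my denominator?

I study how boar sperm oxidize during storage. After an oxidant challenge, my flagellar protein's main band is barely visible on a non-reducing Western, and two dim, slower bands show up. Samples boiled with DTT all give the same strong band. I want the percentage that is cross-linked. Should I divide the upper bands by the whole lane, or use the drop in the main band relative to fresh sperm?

Best answer: Patterns like yours can arise in two ways, often together. Disulfides tie some molecules into slower complexes, while reversible modifications can leave others at their normal position but unrecognizable to the antibody. Boiling with DTT undoes both. If the unrecognized pool is large, and it can be the majority, both your calculations will overstate cross-linking.

A diagonal gel gives the denominator you need. Alkylate the sperm with N-ethylmaleimide, lyse, and run a non-reducing lane. Cut it out and bathe it in DTT, beginning at 500 mM for 15 minutes at 65 °C and titrating to a signal plateau. Run it sideways into a second gel with a reducing overlay, then probe.

Call the diagonal monomer spot D and the combined off-diagonal spots at that height C. Your percentage is roughly 100 × C/(C + D). Avoid saturation, and remember that material that never dissolves or enters the gel goes uncounted.

Nobody should promise masking here, since the evidence is narrow. Look for a strong D where your original blot was nearly blank.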